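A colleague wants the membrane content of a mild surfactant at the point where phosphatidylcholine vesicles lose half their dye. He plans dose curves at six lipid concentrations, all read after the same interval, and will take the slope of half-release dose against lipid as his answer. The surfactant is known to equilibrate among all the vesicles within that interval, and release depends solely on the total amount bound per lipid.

Interpolate the dose at exactly the same release level on all six curves, then fit the straight line as proposed. With total surfactant P and lipid L, the equation is P = xL + F, where x is bound surfactant per lipid and F is the free concentration.

Such slopes deserve caution when equal leakage is not known to mean equal loading. For the peptide L18W-PGLa on POPE:POPG, partition coefficients from leakage can be around eight times those from tryptophan emission, and measuring free peptide after vesicle removal is the way to check them.

This surfactant, however, distributes over every vesicle, and its total bound ratio alone determines release. All six half-release samples therefore share one x and, at equilibrium, one F. The line is simply conservation of mass, and its slope is the real membrane content.

He should hold buffer and temperature steady, inspect the residuals and give a confidence interval. No additional binding assay is needed, and the plan should go ahead as written.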